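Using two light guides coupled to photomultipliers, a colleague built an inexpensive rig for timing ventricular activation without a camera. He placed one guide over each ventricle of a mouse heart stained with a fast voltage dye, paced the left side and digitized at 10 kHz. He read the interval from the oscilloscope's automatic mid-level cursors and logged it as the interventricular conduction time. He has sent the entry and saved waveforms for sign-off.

Please examine the right channel's waveform before this is approved. Like a camera, a light guide probably collects septal fluorescence through the thin right wall. If a sharp rise gives way to a gradual one, the mid-level cursor may land some 2 ms late, creating a lag even where none exists. Differentiate both channels and measure between the peaks belonging to their initial sharp rises. Roughly half the bias will remain. Its size is uncertain on this rig, so log both intervals until unipolar electrodes at the same spots confirm the delay.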